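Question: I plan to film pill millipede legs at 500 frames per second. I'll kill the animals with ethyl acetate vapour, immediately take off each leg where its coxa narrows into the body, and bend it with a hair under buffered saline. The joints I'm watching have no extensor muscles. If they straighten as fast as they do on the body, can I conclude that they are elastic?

Best answer: Most people would ask about stiffened muscles, but fresh ethyl acetate specimens are flaccid, so that is covered.

My concern is that you are arguing by elimination without measuring whether anything was eliminated. Cutting off a supply often leaves a local remainder, and if that suffices, the outcome looks independent of it. Cell biologists meet this with disabled calcium channels: the standard assay shows no entry, yet calcium keeps oscillating, probably sustained by an undetected trickle.

Your cut disconnects the trunk, but the leg may stay full of hemolymph. If the narrow coxa keeps it in, your hair will pressurize it with each bend, and it will push the joint open on release. You would be calling a hydraulic joint elastic. That is probably how detached spirostreptid millipede legs straighten, although for pill millipedes it is only a suspicion.

So your result would show passive extension independent of trunk pressure, with local pressure still a likely cause. To go further, cut off the coxa and repeat the same bend. In a spirostreptid, expect something like a thirtyfold slowing. Next cut through the middle of the segments on either side of one joint, leaving both ends open. Claim elasticity only if that joint still opens quickly, as a stone centipede's does. If so, slit its ventral membrane, sparing the dorsal hinge, to see whether the membrane is the spring.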